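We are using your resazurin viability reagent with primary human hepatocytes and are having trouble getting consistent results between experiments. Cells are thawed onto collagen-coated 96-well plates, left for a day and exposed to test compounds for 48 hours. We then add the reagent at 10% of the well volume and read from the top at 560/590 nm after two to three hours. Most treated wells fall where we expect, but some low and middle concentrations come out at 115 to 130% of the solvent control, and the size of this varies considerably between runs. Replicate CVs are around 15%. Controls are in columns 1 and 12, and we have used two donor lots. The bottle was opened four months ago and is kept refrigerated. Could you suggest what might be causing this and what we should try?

The likeliest cause is an edge effect lowering your controls in columns 1 and 12. We suggest checking in this order:

1. Run a solvent-only plate. If the outer columns read low, fill the perimeter with PBS and scatter controls among the inner wells, matching solvent throughout.
2. Reduce seeding and timing variation. Hepatocytes settle quickly, so remix gently between rows. Fix the reagent incubation at two hours and compare donors separately.
3. If the rise persists, mild stress may be increasing reduction per cell. Compare with ATP or nuclear counts, and include cell-free compound wells to exclude direct interference. Adding reagent in fresh medium minimises that interference.

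The bottle is an unlikely cause if it is in date, protected from light and giving steady blanks.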